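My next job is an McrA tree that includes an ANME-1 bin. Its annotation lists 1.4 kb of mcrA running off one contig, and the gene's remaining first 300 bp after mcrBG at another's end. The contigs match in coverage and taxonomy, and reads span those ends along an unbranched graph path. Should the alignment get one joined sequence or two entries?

A contaminating contig would be most people's fear, but the shared coverage and taxonomy speak against it.

A short mcrA away from its operon does make me ask what the software left out. Searches overlook unexpected forms, as when peptide–RNA crosslinks go unidentified because they carry one more phosphate than the program allows. In ANME-1, an overlooked fragment beside mcrBG can leave a truncated duplicate posing as the only mcrA. Joining those two would create a chimera.

For that, the short gene would have to be a separate locus, with its own flanks, typically integrases. Mine runs off its contig, the other piece is already annotated, and the two are complementary, with reads connecting them unambiguously. This is an ordinary split gene.

I'll join the pieces, translate them and give the alignment one entry.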